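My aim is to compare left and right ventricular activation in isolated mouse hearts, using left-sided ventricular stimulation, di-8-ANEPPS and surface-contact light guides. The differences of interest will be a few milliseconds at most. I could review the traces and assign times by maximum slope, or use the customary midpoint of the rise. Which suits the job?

I should review the traces and use maximum slope, taking the Savitzky–Golay derivative peak at every site. Right ventricular upstrokes often end in a slow second phase, and midpoint times there run about 2 ms late on average. I could easily mistake that for physiology. The derivative cuts the error to roughly 1 ms.

I'll sample fast, flag the two-phase sites and show both timings. For delays of 1–3 ms at flagged sites, I'll require confirmation from unipolar electrograms before claiming slower conduction.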